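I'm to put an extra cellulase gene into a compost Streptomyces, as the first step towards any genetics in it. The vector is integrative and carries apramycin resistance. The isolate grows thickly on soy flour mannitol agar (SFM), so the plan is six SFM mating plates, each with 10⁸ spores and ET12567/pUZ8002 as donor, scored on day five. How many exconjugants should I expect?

Any number I gave would be borrowed from other strains, like the conditions themselves. A standard method is standard because it suits the organisms it was developed on, and a newcomer may grow happily under it while the process I care about fails.

Here, thick growth tells me that SFM feeds the isolate, and nothing about whether a plasmid will get in. A Streptomyces can give no exconjugants on SFM, yet tens to hundreds per plate on casein starch agar. The reason is unknown, and the evidence is too thin to say how often it happens. So my forecast has to include six empty plates, after which I might wrongly blame the cellulase construct.

Since the agar can decide the outcome, I'll split the first mating between SFM and casein starch agar (per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, pH 7), both with 10 mM MgCl₂. On each I'll also try the methylating donor S17-1, which can yield over tenfold more if the isolate accepts methylated DNA. I'll keep the plates at least ten days instead of five. Shiny, nonsporulating colonies may be real exconjugants, so I'll restreak them on selective agar without added magnesium or calcium.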